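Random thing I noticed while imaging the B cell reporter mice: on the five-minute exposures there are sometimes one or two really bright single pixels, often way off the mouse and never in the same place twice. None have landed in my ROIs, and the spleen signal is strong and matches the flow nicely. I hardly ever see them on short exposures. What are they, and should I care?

Those are almost certainly cosmic ray hits, and they are harmless here. A charged particle, from cosmic radiation or ordinary background radioactivity, passes through the camera's CCD and deposits charge that is read out as though it were light. The result is a very bright pixel, or sometimes a tiny cluster or streak. Hits arrive randomly at a fairly steady rate, so a five-minute exposure collects thirty times as many as a ten-second one. One or two per frame is normal.

Since they fall outside your ROIs, they contribute nothing to your spleen measurements, and there is no need to repeat anything. The main nuisance is that one can hijack the automatic color scale and make the real signal look dim. Setting the display limits manually fixes that without changing the numbers. Most imaging software also has a cosmic ray correction, which is worth keeping on the same setting throughout a study.

If one eventually lands in an ROI, including a background ROI, retake the image while the signal is still on its plateau, or exclude that pixel by a consistent rule and keep the raw file. Otherwise, carry on as you are.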